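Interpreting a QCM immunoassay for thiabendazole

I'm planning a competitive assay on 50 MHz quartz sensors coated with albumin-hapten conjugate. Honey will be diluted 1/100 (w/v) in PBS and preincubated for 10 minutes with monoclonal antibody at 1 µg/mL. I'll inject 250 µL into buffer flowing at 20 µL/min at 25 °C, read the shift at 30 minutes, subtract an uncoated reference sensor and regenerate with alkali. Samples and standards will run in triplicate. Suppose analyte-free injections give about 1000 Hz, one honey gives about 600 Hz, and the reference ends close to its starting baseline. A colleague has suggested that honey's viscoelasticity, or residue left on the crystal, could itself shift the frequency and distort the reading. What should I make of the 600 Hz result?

Let's follow an antibody through the run. It spends ten minutes in 1% honey in PBS, where any thiabendazole occupies its binding sites. The 250 µL plug then crosses the crystal for 12.5 minutes, and antibody with free sites binds the coating. Roughly 17.5 minutes of clean buffer follow before we read.

Could viscoelasticity matter? It can shift the frequency while honey is present, but we measure after that liquid has gone. Residue would have to account for 400 Hz, yet the sugars wash away and our reference returns to baseline. The coated surface could retain something the reference doesn't, but added mass would enlarge the shift, whereas ours is smaller.

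Could honey instead hinder the antibody? At this dilution, it meets under 1% sugar, with the acidity buffered, so losing 40% of its binding that way is unlikely. A known negative honey would confirm this.

So we read 600 Hz as real competition, with about 60% of the analyte-free signal remaining, consistent with thiabendazole in the honey. We interpolate that on the standard curve and multiply by 100 for the dilution. Our colleague's mechanism does not explain the drop.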